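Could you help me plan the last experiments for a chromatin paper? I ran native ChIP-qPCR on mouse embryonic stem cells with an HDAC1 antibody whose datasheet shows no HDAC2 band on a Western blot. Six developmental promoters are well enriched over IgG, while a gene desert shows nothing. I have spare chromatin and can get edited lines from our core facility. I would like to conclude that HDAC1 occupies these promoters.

First establish what your beads capture. The datasheet tested denatured protein, so the antibody could still collect native HDAC2 and its DNA while both your negatives stay clean.

Blot input, IgG and ChIP material with selective antibodies for HDAC1 and HDAC2. Since these proteins share complexes, also run identical ChIP in Hdac1-knockout cells, confirming that their input contains HDAC2. Losing both recovered HDAC2 and promoter enrichment supports your assignment. If both remain above IgG, leave the paralog unassigned and repeat with another antibody that passes this knockout test.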